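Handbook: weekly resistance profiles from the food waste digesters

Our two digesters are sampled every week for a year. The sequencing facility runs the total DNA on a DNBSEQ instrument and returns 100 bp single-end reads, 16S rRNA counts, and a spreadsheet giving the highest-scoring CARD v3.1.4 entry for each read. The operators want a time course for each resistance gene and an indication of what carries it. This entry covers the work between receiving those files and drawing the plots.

A short read cannot distinguish a complete gene from an identical stretch of it filed under another name. CARD v3.1.4 contains such entries: OXA-140 (705 bp) and OXA-33 (768 bp) both lie wholly within OXA-4 (831 bp). On any instrument, plotting the highest-scoring labels can turn one time course into several lower ones.

1. Align each reported reference with all members of its family, comparing length and identity. Merge contained entries into the longer allele, keeping every candidate if several contain them. This step matters most, because the true allele may receive few hits. The two entries above lead to OXA-4, so relabeling them as the familiar OXA-1 would discard evidence.
2. Rerun the search with tied best hits retained, and divide tied reads by all reads assigned to the entry. This measures ambiguity, since even a perfect match must span a distinguishing position to identify an allele.
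3. Assemble each week's sample, predict genes, and compare them with complete references. Check reference coverage and runners-up, because fragments also match perfectly. Accept an allele only when the whole gene singles it out.
4. Map reads back as nucleotides, looking for even depth and agreement at distinguishing sites. Assembly can conceal minority alleles, and variants with independently supported differences must stay separate.
5. Count each read once against the complete gene to avoid splitting or doubling abundance. Plot copies per 16S gene as (gene reads / gene length) / (16S reads / 16S length).
6. Compare length-normalized gene and contig coverage to assess context. Similar values support that context, a deeper contig suggests some copies lack the gene, and a deeper gene suggests other locations. Infer hosts cautiously from flanking genes, since environmental bacteria can carry clinically familiar alleles.
7. Record the family, allele, and merged labels so others can trace the call. Assembly evidence behind the OXA-4 example is limited, so write "most likely OXA-4" until your own data confirm it. Repeat step 1 whenever the release changes.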